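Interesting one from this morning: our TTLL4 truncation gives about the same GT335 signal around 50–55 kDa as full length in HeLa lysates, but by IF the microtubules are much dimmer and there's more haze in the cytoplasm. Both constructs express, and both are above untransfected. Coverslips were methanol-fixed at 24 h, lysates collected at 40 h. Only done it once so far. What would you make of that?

My best bet is that the truncation is still active but targets microtubules poorly. GT335 isn't specific to tubulin, and TTLL4 also glutamylates NAP1 proteins, which run close to it. Modified NAP1 or soluble tubulin could give you both an unchanged band and cytoplasmic haze.

Timing is the other main candidate, since a slower enzyme could lag at 24 h and catch up by 40 h. A saturated blot would also hide a difference, and poor microtubule preservation could explain the haze.

I'd repeat with matched coverslips and lysates at both times, loading a twofold dilution series. Co-stain for α-tubulin and your tag, and compare cells with similar expression. If the tubulin network also looks poor in untransfected neighbours, redo the fixation with fresh methanol at −20 °C for 5 minutes.

The most informative addition is to extract a spare well for about a minute in warm PHEM with 0.2% Triton and 10 µM taxol, then blot equal proportions of the soluble and retained fractions. A targeting defect should shift GT335 signal into the soluble fraction. Run the gel long and detect GT335 and tubulin in two colours, falling back on a NAP1 immunoprecipitation if the bands overlap.

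Meanwhile, reprobe this morning's membrane for tubulin, as even a slight offset from GT335 would suggest another substrate.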